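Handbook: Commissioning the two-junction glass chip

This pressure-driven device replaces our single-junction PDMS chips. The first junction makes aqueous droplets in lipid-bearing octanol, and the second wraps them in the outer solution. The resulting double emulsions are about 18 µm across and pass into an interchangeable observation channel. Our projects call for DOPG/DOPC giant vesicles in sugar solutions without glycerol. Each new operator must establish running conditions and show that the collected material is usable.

Most people begin by carrying over the customary 5% poloxamer 188 and adjusting pressures until oil droplets come free. However, without glycerol, that surfactant level can destroy vesicles during dewetting, when octanol leaves the bilayer. Destroyed vesicles release oil too. Some laboratories see heavy losses and others have no trouble, and the difference remains unexplained.

1. Make a short run with calcein inside and a fluorescent lipid. Numerous filled, cap-free vesicles mean you can keep the formulation. Few vesicles, loose oil and glowing surroundings indicate rupture. Lasting caps indicate stalling.

2. For rupture, change the surfactant before anything else. Try 0.1% w/v in the outer 0.5 M glucose and 0.02% in the inner 0.5 M sucrose. Leave out salt, since 100 mM can stall these lipids even after spinning.

3. For stalling, fit a 15 µm deep channel. This gives a droplet-to-depth ratio of 1.2, whereas at 0.8 or below separation may stay incomplete.

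4. Set mean speed, calculated as total flow/(width × depth), near 1 mm/s, because fast flow hinders dewetting. At 500 µm width, use 27 µL/h. Widen the channel for more output.

5. Provide 30 mm of travel, or about 30 seconds. Divide the distance at which all droplets have converted by mean speed to estimate dewetting time, normally about 10 seconds or less.

6. Use 25 mg/mL of 2:1 DOPG:DOPC if caps linger. Less charged mixtures need more lipid.

7. Remove stubborn pockets at 2,000 × g for one minute. This comes last because it roughly doubles size variation, and stronger spins break vesicles.

8. Repeat the fluorescence count, then verify unilamellarity through α-hemolysin-induced calcein release alongside an untreated control. These settings derive from one apparatus with roughly 16 µm droplets and few surfactant levels, so they need confirming on this chip.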